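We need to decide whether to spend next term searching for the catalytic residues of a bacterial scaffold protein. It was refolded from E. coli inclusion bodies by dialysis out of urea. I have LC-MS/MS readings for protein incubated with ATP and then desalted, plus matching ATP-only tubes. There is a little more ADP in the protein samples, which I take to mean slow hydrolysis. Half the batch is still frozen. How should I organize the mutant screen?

First establish that the ADP was made during your incubation. Refolded protein can retain host ATP and ADP, and your ATP-only tubes contain none of that material. You could spend a term ranking mutants by what they carried through purification.

1. Extract some frozen stock directly to see what it holds. Retention is sparsely documented, so only your own measurement can give its size.
2. Incubate protein plus ATP, protein alone, ATP alone, and buffer in replicate. Take unseparated aliquots at the start and at intervals, then desalt the remainders identically.
3. Subtract ATP alone from protein plus ATP, and buffer from protein alone, dividing each by its own recovered monomer. If the two ADP occupancies agree, your original observation is no evidence of catalysis.
4. Decide using the unseparated aliquots: turnover = (ADP formation rate of the complete reaction − ATP-only rate − protein-only rate)/monomer concentration.

Start the screen if turnover exceeds its uncertainty, phosphate release supports it, and a mock purification cannot explain it. Give every mutant its own no-ATP control, and use none as a blank, since mutants may retain activity.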